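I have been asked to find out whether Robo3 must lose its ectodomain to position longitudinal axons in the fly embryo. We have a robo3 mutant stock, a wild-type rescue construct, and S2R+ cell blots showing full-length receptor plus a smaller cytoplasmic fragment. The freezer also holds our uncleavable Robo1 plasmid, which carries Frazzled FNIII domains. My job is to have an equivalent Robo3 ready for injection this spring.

Copying the Robo1 design would be quickest, but Robo3 with Frazzled FNIII domains is still cut normally in cultured cells. It also loses detectable binding to RPTP69d, which raises Robo3 surface levels and promotes repulsion. I could get poor rescue from a surface shortage and wrongly blame shedding. That evidence covers only one chimera in culture, and the site and protease are unknown, so I need my own map and an admittedly untested redesign.

1. I will tag Robo3 differently at each end and blot both lysate and medium. Running deglycosylated fragments beside truncation standards should bracket the cut, or mass spectrometry could identify the new terminus. Inhibitors and knockdown will test whether Robo1's protease is involved.
2. I will make several short deletions or equal-length substitutions there, sparing the native FNIII domains where possible. Changes near the membrane need care too, since RPTP69d seems to bind through its own transmembrane or juxtamembrane region.
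3. At expression matched to wild type, I will calculate fragment / (fragment + full-length) from the cytoplasmic tag. This must fall clearly, along with ectodomain in the medium.
4. I will check that each candidate co-immunoprecipitates both RPTP69d and Slit. The Robo3 Frazzled chimera can be my negative control for RPTP69d.
5. I will measure surface-biotinylated receptor / input, with and without coexpressed RPTP69d. The ratio must rise as it does for wild type. Simply seeing receptor at the surface would not tell me that this regulation survives.
6. I will inject only constructs that pass everything, then recheck cleavage in embryonic neural tissue.

The RPTP69d checks are the ones I must protect if time gets short. Should every resistant candidate also lose binding, I cannot assign an axon phenotype to shedding alone.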